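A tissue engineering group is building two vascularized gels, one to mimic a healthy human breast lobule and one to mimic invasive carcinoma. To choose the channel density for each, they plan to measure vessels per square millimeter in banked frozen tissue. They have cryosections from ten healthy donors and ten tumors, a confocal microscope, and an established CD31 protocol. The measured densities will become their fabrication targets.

Question 1. The usual approach is to count CD31-positive profiles, which could leave the healthy gel with too few channels. Why?

Most capillaries within normal lobules can display CD36 without detectable CD31. Von Willebrand factor tends to miss them too. Carcinoma vessels are generally CD31-positive and CD36-negative, so the loss falls mainly on healthy tissue. Switching entirely to CD36 would move the error to the tumors. The targets should include validated vessels bearing either marker.

Question 2. How should the group obtain those targets?

First, label CD36 and CD31 in separate channels on each section, adding vimentin to help rule out CD31-positive plasma cells. Derive thresholds from controls lacking primary antibody. Next, trace intralobular, interlobular and tumor stroma, and sample within each instead of seeking CD31 hotspots. The lobule model needs the intralobular value.

Remove adipocytes by their morphology. In a pilot, establish that CD36-only structures are capillaries by finding laminin sheaths, continuity with CD31-positive vessels and, where preserved, single-file red cells. VE-cadherin can provide further support in confocal images.

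Finally, assign pericytes to their vessel and score each profile once. Add the CD36-only, CD31-only and double-positive counts, divide by compartment area, and record the proportion in each class.

Question 3. How can they tell whether this mattered in their material?

They should compute m, the CD36-only count divided by all vessels, for each tissue. CD31 alone multiplies the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal). If m were one-half in lobules and zero in tumors, the apparent contrast would double.

They cannot borrow a correction factor, because findings differ among laboratories and cryosections may reveal weak CD31 differently. They should titrate CD31 on lobular capillaries and recalculate across plausible thresholds before fixing the design.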